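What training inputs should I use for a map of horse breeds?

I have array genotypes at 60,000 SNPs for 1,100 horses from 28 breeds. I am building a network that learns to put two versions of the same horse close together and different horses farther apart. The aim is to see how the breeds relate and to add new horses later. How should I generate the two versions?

The usual choice is to mask random markers, but that leaves every visible genotype exact, which may encourage memorizing horses. It can give around four times the error on new animals, and masking harder won't fix it.

Make allele flipping your main corruption. For each version, draw a probability uniformly from 0 to 0.99 and apply it per marker, sending 0 or 2 to 1, and 1 to either 0 or 2 evenly. Mask afterward at a separately drawn rate. Evidence for the gap's size is limited, so compare both recipes on held-out horses.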